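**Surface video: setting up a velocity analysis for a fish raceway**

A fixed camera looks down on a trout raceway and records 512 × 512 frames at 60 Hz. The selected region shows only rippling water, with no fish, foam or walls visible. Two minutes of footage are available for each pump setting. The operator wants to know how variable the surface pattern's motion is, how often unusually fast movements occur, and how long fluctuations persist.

Most people start with a default Kanade-Lucas-Tomasi tracker and then reduce its window to cope with the deforming surface. Yet even the default of 31 × 31 pixels with three pyramid levels can send points leaping across the image. These errors pass for fast events, raising variance and kurtosis while making fluctuations seem less persistent.

**Likely cause:** A small patch cannot tell similar, changing ripples apart, and coarse pyramid levels let it reach faraway ones.

**Remedy:**

1. In `vision.PointTracker`, **set `BlockSize` to `[129 129]` and `NumPyramidLevels` to 1**. This is the main fix. Matching now relies on a whole group of ripples and stays close to the previous position. Expect longer processing.
2. Set `MaxBidirectionalError` to 8. Tightening it to 0.25 pixels to remove jumps can cost most of the trajectories.
3. Place minimum-eigenvalue seeds at each interval's midpoint and track 32 frames each way to retain more brief features. Use many midpoints per recording.
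4. Take velocities as x(t+1) − x(t). Center them on the mean of all trajectories in the recording, because centering tracks individually produces spurious negative correlations at long lags.

**Verification:** The size of the benefit has not been established, so test a short excerpt with 31-, 65- and 129-pixel windows. Play back the tracks on the footage, inspect velocity traces for isolated spikes, and log the surviving fraction. Keep 129 unless a narrower window is equally free of jumps. Use an extra level only when true motion outruns the tracker. Synthetic footage with known motion can help, but a rigid texture cannot validate tracking on water.

**Remaining limits:** Wide windows smooth small-scale motion and yield dependent readings where they overlap. Discarding failed tracks tends to bias variance and kurtosis downward. The pattern's velocity need not equal the raceway's flow velocity.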